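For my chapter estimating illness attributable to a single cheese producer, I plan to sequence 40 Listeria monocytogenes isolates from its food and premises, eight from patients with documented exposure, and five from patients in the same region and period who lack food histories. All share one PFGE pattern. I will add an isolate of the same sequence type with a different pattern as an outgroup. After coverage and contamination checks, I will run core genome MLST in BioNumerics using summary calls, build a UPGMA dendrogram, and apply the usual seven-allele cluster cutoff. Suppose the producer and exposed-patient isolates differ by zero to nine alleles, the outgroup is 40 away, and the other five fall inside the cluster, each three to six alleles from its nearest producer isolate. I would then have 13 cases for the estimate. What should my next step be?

Your coverage and contamination checks make poor sequence an unlikely explanation for the cluster. The spread of up to nine alleles does not trouble me either, because a population living in a dairy accumulates diversity. UPGMA can blur relationships by averaging, but your five patients are each within six alleles of an actual producer isolate, so their closeness is not an artefact of the drawing.

What does that closeness establish? The seven-allele cutoff is useful for picking out, from general surveillance, cases that deserve investigation together, with food histories then identifying the source. You would be using it to assign a source among isolates already selected for one PFGE pattern, region and period, for five people with no food histories. Listeria's core genome changes slowly, and a strain spread through shared suppliers or equipment can persist in several businesses while differing by only a few alleles. Your outgroup cannot test that possibility. It has a different pattern, so its distance of 40 says little about how close an unrelated isolate with your pattern would be.

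The five could therefore have eaten this cheese, or acquired a close relative elsewhere, and your dendrogram could look the same. If all five came from elsewhere, counting 13 instead of eight would inflate the case count by more than 60%, and any multiplier for underdiagnosis would carry that error into your estimate.

Your reads hold more information than the core scheme uses, including intergenic sequence and other genes shared by this lineage. Patients nested among the producer's isolates would support attribution, though not prove it, whereas a separate, well-supported branch would weaken it. I cannot tell from three to six alleles which you will find.

I would next run a whole-genome SNP phylogeny against a closely related reference, with recombinant regions masked, including the nearest available genomes from unconnected sources. Until then, base the estimate on eight cases and present 13 only as an upper scenario.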